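Things that have joined are easily recorded as a single thing with extra contents.

One example is a Candida mutant whose cells cannot cut themselves apart in rich broth. A cytometer adds up the fluorescence of each attached family and assigns it to one cell, so cells seem fewer and brighter than they are.

Another arises in DNA libraries, where two unrelated fragments may enter the same clone. Short sequencing reads can conceal the junctions, making both fragments appear to come from one stretch of genome. Longer reads expose the separate pieces.

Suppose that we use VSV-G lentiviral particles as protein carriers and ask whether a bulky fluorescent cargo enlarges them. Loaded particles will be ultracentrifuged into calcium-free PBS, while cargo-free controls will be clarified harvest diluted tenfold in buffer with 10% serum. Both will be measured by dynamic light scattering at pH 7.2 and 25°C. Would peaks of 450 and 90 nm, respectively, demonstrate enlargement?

This comparison assumes equal numbers of units per object in differently prepared samples. If grouping differs, it masquerades as a difference between individuals. A virion cluster, like the yeast family or double clone, would be read as one well-filled unit, and cargo would get the credit.

Those peaks would not demonstrate enlargement. Even without cargo, this vector self-aggregates near 400–500 nm in neutral, calcium-free buffer when serum is scarce. Abundant serum per virion disperses it, so we can separate the units without regrowing or sequencing anything.

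1. Purify loaded and control particles identically, and match their p24 capsid concentrations.
2. Titrate both with up to 10% serum at several dilutions, below pH 7.4, alongside serum blanks.
3. Confirm dispersal by p24 recovery through a 0.2 µm filter.
4. If the large peak disperses, report it as clusters. Use electron microscopy for any remaining size difference, since serum particles overlap free virions.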